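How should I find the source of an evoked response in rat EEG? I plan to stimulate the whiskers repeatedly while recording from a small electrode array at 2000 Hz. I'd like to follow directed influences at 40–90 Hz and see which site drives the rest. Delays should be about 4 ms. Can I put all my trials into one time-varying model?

Best answer: At 1000–2000 Hz with typical adaptation constants, a General Linear Kalman Filter fitted jointly to such trials can't separate the driver from the runner-up, even when model fit looks excellent. Overfitting the extra lags is the likely reason, though unproven.

Run the filter on each trial separately, with eight lags and both constants at 0.02. Compute squared partial directed coherence per trial, then average.

If timing is crucial, downsample to 500 Hz with antialiasing and fit jointly, using two lags and constants of 0.02–0.05. For finding the source, go trial by trial.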